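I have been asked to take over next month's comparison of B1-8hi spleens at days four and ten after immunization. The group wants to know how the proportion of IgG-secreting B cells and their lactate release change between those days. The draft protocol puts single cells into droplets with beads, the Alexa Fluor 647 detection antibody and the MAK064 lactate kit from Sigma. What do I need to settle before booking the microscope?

I should split every spleen and get the secretor proportion from a portion run without the kit. In the combined mix, I can expect somewhere around 10–60% of cell-containing droplets to fade, making their IgG unreadable. Since timing affects that fraction, it could masquerade as a change between my two days.

Would empty droplets warn me? They would not, because they stay bright, though I still want them for photobleaching. The bead-to-droplet ratio could look fine too. I need each droplet's overall A647 brightness at ten-minute intervals. I will subtract its lowest later value from its first, divide by the first and multiply by 100. My limit will be the median loss plus three standard deviations among kit-free droplets holding cells, probably about 10%. Anything above that gets a flag and a look for tracking mistakes.

Deleting those cells is tempting, but it would skew my sample toward low lactate release. They will stay in the lactate results with IgG marked unmeasurable, not zero, and I will report their share for each day. I am booking two runs per spleen.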